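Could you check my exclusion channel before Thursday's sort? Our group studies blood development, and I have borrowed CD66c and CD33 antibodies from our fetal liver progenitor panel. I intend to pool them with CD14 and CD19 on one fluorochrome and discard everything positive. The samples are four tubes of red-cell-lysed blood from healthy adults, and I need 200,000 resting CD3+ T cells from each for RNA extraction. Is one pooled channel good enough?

Yes, pool them. CD66c and CD33 become risky exclusion markers when you want CD34+ cells from second-trimester fetal liver, where both are broadly expressed and stem cells could be discarded. You are collecting mature T cells from adult blood, where these antibodies separate myeloid cells well from resting lymphocytes, so mapping them against stem cell markers is unnecessary. Titrate the antibodies, block Fc receptors and gate live singlets. Sort the dump-negative CD3+ cells, then rerun a small aliquot to confirm purity before extracting RNA.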